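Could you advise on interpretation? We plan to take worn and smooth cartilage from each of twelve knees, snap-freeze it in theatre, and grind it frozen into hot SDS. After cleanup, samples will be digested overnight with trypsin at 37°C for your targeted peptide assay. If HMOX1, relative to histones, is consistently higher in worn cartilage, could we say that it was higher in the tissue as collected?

Most reviewers would ask about differences between donors, but taking both samples from each knee covers that. The long, warm incubation ahead of a stress protein measurement also caught my eye, because cells under preparation can mount responses that are later read as biology. When chondrocytes are released from fresh cartilage overnight, HMOX1 rises enormously. That is why, for isolated cells, we fix the tissue beforehand in 0.1% paraformaldehyde for 2 hours at 4°C.

Making new protein takes a living cell, however. Yours will be frozen at collection and then dissolved in detergent, so the overnight step acts only on an extract, with nothing left to respond.

You could therefore conclude that the worn tissue held more HMOX1 relative to its cell content at collection. There is no reason to add fixative, so send the samples prepared as you describe.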